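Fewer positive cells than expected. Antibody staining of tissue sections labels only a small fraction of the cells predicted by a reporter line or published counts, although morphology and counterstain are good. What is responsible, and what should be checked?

The likeliest cause is low staining sensitivity, often from epitope masking during fixation, so only the strongest expressers show up. Good morphology does not rule this out. The expected count may also be too high. Check in this order, including a known positive tissue:

1. Compare retrieval in citrate at pH 6 and Tris-EDTA at pH 9, for about 20 minutes at 95 °C, using gentler heat for frozen sections. Shorten fixation for future samples if it was prolonged.
2. Titrate the primary overnight at 4 °C. If positives remain faint, use polymer or tyramide amplification alongside a no-primary control.
3. Inspect a z-stack of thick sections. Labelling confined to the surfaces calls for thinner sections, or longer incubations with about 0.3% Triton.
4. Consider what the reporter marks. Cre lineage labels record past expression, GFP can outlast the native protein, and transgenes can be expressed ectopically.
5. Match age, region, strain and counting criteria to the published work.

The best tie-breaker is in situ hybridisation or a second antibody on reporter tissue. If the unstained reporter cells contain the transcript, suspect the stain first, although RNA does not guarantee protein. If they lack it, the reporter probably overestimates current expression. Heat retrieval quenches fluorescent proteins, so detect the reporter with an antibody too.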